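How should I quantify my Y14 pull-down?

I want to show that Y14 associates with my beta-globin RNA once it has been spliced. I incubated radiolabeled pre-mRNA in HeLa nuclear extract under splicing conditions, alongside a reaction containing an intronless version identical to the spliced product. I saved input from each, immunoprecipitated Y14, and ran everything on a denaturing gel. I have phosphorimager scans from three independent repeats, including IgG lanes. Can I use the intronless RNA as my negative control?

The standard approach is to compare spliced RNA with an intronless negative, and its weakness is that the negative may itself be bound. In cells, the exon junction complex subunits eIF4A3 and Casc3 crosslink to intronless mRNAs above control levels. Treating those cellular messages as background can understate enrichment, so each needs comparing with its own recovery in a control immunoprecipitation (IP).

Your RNAs, however, were incubated in an in vitro splicing reaction. You have two molecules with the same sequence, only one of which was made by splicing, and that difference is what you are testing. The intronless version is the right control, so go ahead.

1. Quantify the spliced product and intronless RNA in their input and IP lanes. Use unsaturated scans and subtract local gel background.
2. Calculate percent recovery as 100 × f × IP signal / input signal. Here f is the reaction volume represented in the input lane divided by that represented in the IP lane.
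3. For the splicing reaction, use only the mature mRNA band in both lanes. This matters most, because splicing is incomplete and counting leftover precursor as input would make recovery look too low.
4. Divide spliced recovery by intronless recovery within each repeat.
5. Average the three log ratios, convert back to a fold difference, and show the individual recoveries alongside it.

A ratio consistently above one supports the conclusion that splicing promotes Y14 association with this RNA in your extract. Describe it that way in the legend, without extending it to intronless messages in living cells.

Labs differ in how much intronless RNA they recover with these proteins, so look at your IgG lanes to see where yours sits and to confirm that the spliced product is not simply sticking to the beads. You already have everything needed for the figure.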